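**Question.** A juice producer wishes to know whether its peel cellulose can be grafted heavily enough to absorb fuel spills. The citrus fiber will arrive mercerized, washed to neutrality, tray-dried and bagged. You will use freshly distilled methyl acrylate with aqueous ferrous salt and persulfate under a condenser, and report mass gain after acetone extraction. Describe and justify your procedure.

**Model answer.** Storage inhibitor in the monomer is an obvious concern, but distillation removes it.

More important is that the target lies within a material compacted by drying. Enclosed targets escape treatment and so are underestimated. A peptide released by bacteria, for instance, can be nearly invisible after acid extraction, probably because tiny membrane sacs shield it. Here collapsed pores probably shield the cellulose's grafting sites. Fiber used as delivered would graft only slightly, and the producer would wrongly write off its peel.

The deciding step is therefore reswelling, which can raise grafting from a few percent to over 80%. I would stir 0.5 g in 100 mL of water for 24 hours at room temperature. To that suspension, in a fume hood, I would add equimolar iron and persulfate at 40 °C, then monomer to 0.24 mol/L after 10–15 minutes, and heat at 55–65 °C for two hours under air. If the yield disappointed, I would test a longer soak before suspecting oxygen or scavenging by iron.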